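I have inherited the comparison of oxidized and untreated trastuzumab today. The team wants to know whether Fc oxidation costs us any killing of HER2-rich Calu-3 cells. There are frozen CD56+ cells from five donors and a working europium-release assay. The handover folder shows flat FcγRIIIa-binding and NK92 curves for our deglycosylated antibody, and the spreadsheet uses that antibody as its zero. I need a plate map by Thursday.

That zero needs attention first. Flat NK92 curves tell me little about donor cells, which respond to far less antibody. The deglycosylated material could behave like the parent diluted about 200-fold and reach some 40% of its lysis at 1 µg/ml. If I subtract that, I discard killing that I am supposed to measure.

I will make each donor's effectors plus targets, with no antibody, the zero. The sheet should compute 100 × (sample − spontaneous)/(maximum − spontaneous) and then remove that baseline.

This means I need three matching titrations per donor, covering untreated, oxidized and deglycosylated antibody. I will pilot tenfold steps from 0.0001 to 1,000 ng/ml, using overnight-rested effectors at 5:1 for three hours. Logistic fits with four parameters will give me paired log EC50 differences and maximum lysis ratios. The deglycosylated curve probably will not level off, so I will quote its top-dose lysis and its shift at matched lysis.

My expectations come from limited evidence and may not fit Calu-3. If the control does rise, I will check for leftover glycosylated antibody and try blocking CD16.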